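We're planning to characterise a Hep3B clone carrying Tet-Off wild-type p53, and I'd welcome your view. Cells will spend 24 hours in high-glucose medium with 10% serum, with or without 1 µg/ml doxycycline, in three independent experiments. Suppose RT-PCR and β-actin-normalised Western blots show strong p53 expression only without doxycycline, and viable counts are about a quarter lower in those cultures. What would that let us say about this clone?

If the conclusion proved wrong despite clean blots, the likeliest blind spot would be doxycycline, since the cultures differ in both drug and p53. Doxycycline can impair mitochondrial translation and slow growth. Here, however, it is in the cultures with more cells, so toxicity would shrink the observed difference. To create that difference, it would have to raise cell numbers by about a third in one day, which is implausible at 1 µg/ml. Even inhibition should be slight over 24 hours in high-glucose medium.

Another unseen possibility is that strong transactivator-driven expression burdens the cells regardless of the protein made. That could contribute, but the transactivator is present in both conditions, and a deficit of a quarter is readily explained by the known effects of wild-type p53. Hep3B also lacks functional endogenous p53, so the comparison has a clean background.

The results would support saying that this clone has doxycycline-repressible p53 expression at both RNA and protein levels, and that induction is accompanied by about 25% fewer viable cells at 24 hours, most likely through p53. The counts would not distinguish arrest from death, and the finding applies to this clone at this expression level.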